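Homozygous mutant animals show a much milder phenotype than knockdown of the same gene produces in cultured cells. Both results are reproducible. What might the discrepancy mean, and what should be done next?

My best bet is that the animal compensates for permanent loss in ways that acutely depleted cells cannot, through paralogues, developmental adjustment or support from surrounding tissue. Two artefacts need excluding first, though. The knockdown may have off-target effects, which are perfectly reproducible, or the mutant may retain function through residual normal splicing, exon skipping or a downstream start codon. Check the allele, since a splice-site mutant that blots blank in one cell type may still make protein in another.

The most informative experiment is to perform the knockdown in wild-type and mutant cells of the same type, ideally from littermates. If the mutant cells are spared, the reagent is specific and the mutant is either compensated or not null. If cells truly lacking the target still respond, the effect is off-target, so switch to independent reagents or CRISPRi. If untreated mutant cells already show the severe phenotype in culture, the difference lies in their environment.

Alongside this, rescue the knockdown with a resistant cDNA, sequence the mutant transcripts, and blot the relevant cell type with antibodies against both ends of the protein, beside wild type and ideally a validated deletion to exclude cross-reacting bands. Residual functional product calls for a full deletion.

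If both tools hold up, use RNA-seq to look for upregulated paralogues, then deplete those in mutant cells. Decay of a nonsense transcript can itself trigger compensation, which a promoter deletion avoids. An inducible adult knockout tests developmental adaptation, and challenging the relevant tissue may expose a defect hidden by comfortable housing.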